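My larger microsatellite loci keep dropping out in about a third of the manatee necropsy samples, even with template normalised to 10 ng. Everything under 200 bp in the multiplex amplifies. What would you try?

I'd suspect degraded DNA, since 10 ng from a decomposed manatee may contain very few long copies. Run one failing locus alone on a few samples, using 2, 10 and 40 ng, alongside a good control.

- If more template helps, degradation is likely. Use more, or re-extract from skin or ear bone.
- If dilution helps, suspect inhibitors. Clean up the extract or add BSA at 0.4 µg/µL.
- If 10 ng works alone, multiplex the large loci separately, with more primer and a 90 second extension.

If nothing amplifies, redesign the primers for products under 200 bp and calibrate allele sizes against known samples. Confirm large-locus homozygotes from poor extracts in three PCRs, because the longer allele can drop out unnoticed.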